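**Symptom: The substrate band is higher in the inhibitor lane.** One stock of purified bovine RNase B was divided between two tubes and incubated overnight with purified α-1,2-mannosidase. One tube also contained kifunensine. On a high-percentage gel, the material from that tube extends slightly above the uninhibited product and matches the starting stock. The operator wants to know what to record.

**Cause:** The inhibitor preserved mannose. Such shifts become ambiguous when living cells make a protein with slow signal cleavage during prolonged treatment, because an uncleaved form could accumulate and add comparable mass. These tubes received the same mature protein from one stock, so signal processing cannot differ between them.

**Action:** Record that kifunensine inhibited trimming. Use the starting stock as the untrimmed reference and the uninhibited reaction as the trimmed reference, allowing 162 Da per mannose. No additional test of the polypeptide is needed.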